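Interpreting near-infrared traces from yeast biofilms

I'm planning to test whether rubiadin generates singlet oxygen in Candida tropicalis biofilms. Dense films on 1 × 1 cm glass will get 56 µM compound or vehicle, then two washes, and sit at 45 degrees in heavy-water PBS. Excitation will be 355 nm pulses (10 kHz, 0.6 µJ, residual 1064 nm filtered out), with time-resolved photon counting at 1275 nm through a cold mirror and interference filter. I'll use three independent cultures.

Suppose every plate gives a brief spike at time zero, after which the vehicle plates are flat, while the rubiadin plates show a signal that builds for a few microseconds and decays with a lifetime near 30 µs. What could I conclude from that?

Singlet oxygen emits so weakly that the first thing to consider is whether other light could be getting through at 1275 nm. Laser scatter and fluorescence from the glass, cells or rubiadin can all do so, but they follow the pulse essentially instantly and account for your spike at time zero. Slower luminescence from the glass or biofilm should also appear on the vehicle plates, which are flat. Rubiadin's own phosphorescence would escape that control, but it should start near its maximum and decay, and oxygen would strongly quench it. To mislead you, a background would have to depend on rubiadin, build over microseconds and then decay at a rate plausible for singlet oxygen, which is an unlikely combination.

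The kinetics instead fit formation followed by loss. A rise of a few microseconds is what you would expect as a sensitiser triplet transfers energy to dissolved oxygen. Singlet oxygen lives for roughly 65 µs in pure heavy water and about 3.5 µs in ordinary water, so 30 µs is reasonable with some quenching by biomass and a few percent of residual water.

Your pulses are 100 µs apart, so some signal will carry over into the next cycle. With a 30 µs lifetime, only about 4% remains, which could slightly bias the fitted baseline but could not create the rise and decay.

You could conclude that rubiadin retained by the washed biofilms photosensitises singlet oxygen formation under 355 nm excitation in heavy-water PBS. Shortening of the decay with azide, or loss of the signal with a filter near 1200 nm, would be useful confirmation. The traces would not establish whether it forms inside cells, in the matrix or from compound released into the nearby buffer, nor whether it is responsible for any killing.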